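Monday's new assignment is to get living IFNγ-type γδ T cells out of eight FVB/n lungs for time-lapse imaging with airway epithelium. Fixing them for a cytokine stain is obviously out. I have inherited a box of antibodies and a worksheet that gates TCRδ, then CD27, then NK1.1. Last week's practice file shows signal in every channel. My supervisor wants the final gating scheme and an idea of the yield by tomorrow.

Eight lungs should give around 40,000 γδ cells, and only a minority will be CD27⁺. Any further gate needs a good reason.

What is the reason for NK1.1? In C57BL/6J it tracks the IFNγ-biased subset. But ours are FVB/n, where it leans toward CD27⁻, IL-17-biased cells, above all lung Vγ6⁺ cells. Used alone, it would probably hand me mostly those. Placed after CD27, it throws away usable cells and could favor any Vγ6⁺ cells that slipped through.

So I will stop at live, single CD45⁺ CD3⁺ TCRδ⁺ CD27⁺ lymphocytes, drawing the last line from a fluorescence-minus-one tube. I will record NK1.1 without selecting on it, keep CD27⁻ cells for comparison, and watch for CD3-bright, PD-1-high contaminants.

Should I exclude NK1.1⁺ cells instead? I have no grounds for that, since neither part of the CD27⁺ gate is known to secrete more IFNγ. Even the strain difference has slender support, so I will plot the two markers together tonight. Spare sorted cells will get three hours of PMA, ionomycin and brefeldin A, followed by IFNγ and IL-17A staining.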